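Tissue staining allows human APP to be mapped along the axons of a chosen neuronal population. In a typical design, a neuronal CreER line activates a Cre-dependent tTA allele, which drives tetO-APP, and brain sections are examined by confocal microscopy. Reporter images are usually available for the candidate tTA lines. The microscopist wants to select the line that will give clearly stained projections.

It is tempting to assume that the line with the best reporter labelling will give the most APP. Yet the reporter demonstrates only its own combination of alleles. With new partners, any step between recombination and responder transcription can fail, leaving nothing to image. The CAG-driven ztTA line can fail in this way with neuronal CreER and tetO-APP, while ROSA-LNL-tTA, despite its weaker promoter, gives about two to three times endogenous APP with broad forebrain drivers. Begin with ROSA-LNL-tTA.

Validate the whole cross in about four induced triple heterozygotes, treated at eight weeks and collected two weeks later. Include similar numbers of untreated triples, converter-plus-responder mice, responder-only mice and nontransgenics. Stain with human-specific 6E10 alongside known positive tissue, and confirm by immunoblot. If only the positive control shows signal, test for stop-cassette excision and tTA transcripts, or use another converter, before breeding more animals.

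This preference has a small evidence base and no known mechanism. Other responders or constitutive Cre may behave differently, which the same pilot will reveal.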